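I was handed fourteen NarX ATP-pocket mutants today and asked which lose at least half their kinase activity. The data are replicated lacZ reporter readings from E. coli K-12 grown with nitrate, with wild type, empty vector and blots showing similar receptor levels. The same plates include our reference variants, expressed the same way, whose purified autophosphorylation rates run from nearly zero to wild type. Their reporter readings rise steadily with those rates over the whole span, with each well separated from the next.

My first instinct is to compare each mutant's reporter output with the controls and make the calls from that. Is there any reason not to?

That reading goes wrong when a little kinase activity is enough to produce the entire cellular response. A badly impaired enzyme then looks normal, however many replicates or blots I collect, and I would need to measure autophosphorylation on purified protein before dismissing its residue.

Here, though, known weak variants give correspondingly weak readings, with the same expression setup and on the same plates. Output keeps climbing all the way to wild type, so there is no plateau in which a twofold loss could hide. The reporter can answer this question.

I'll normalize each plate to its wild-type and empty-vector wells, then use the reference curve to find the output corresponding to half activity. Mutants with confidence intervals wholly below it go down as impaired, and those wholly above it as retaining more than half under these conditions. Any that straddle it stay unresolved. The blots already cover abundance, so I'll make the table without purifying anything.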